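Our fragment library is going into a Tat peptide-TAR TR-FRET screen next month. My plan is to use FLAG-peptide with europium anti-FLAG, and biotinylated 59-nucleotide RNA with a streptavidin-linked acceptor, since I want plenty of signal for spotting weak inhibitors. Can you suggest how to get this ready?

Keep the peptide and antibody, but switch to the stabilized 31-nucleotide 5′-Cy5 hairpin. Streptavidin on the RNA gives signal without the binding bulge, even alongside FLAG-peptide, and so does full-length TAR. The short hairpin design is dimmer, but inhibitors suppress it.

Before tuning anything, confirm that an identically labeled binding-site mutant of either partner lowers the 665/615 nm ratio well toward no-peptide background. Check that excess unlabeled wild type competes and unlabeled mutants don't. Commit your fragments only when all of that holds.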